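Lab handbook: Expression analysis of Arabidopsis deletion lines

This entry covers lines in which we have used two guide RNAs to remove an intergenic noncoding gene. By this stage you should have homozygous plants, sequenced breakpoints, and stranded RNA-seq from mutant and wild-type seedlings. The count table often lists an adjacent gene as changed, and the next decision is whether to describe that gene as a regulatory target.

Inspect coverage on each strand, through both flanking genes and in both genotypes, before naming a target. A deletion can remove terminators while sparing promoters, and count tables cannot distinguish the resulting readthrough from regulation.

1. Plot uniquely mapped reads from tissue where the locus is active. Lower the vertical scale, because intergenic signal is faint.
2. Mark actual wild-type starts and ends on both strands, since annotations miss upstream starts and short antisense RNAs. Flag anything that keeps its promoter but loses its end.
3. Follow flagged transcripts in the mutant, including toward a divergent neighbor. Sense extensions can inflate its counts, and antisense extensions may repress it.
4. Compare stranded counts in windows shared by both alleles, because empty deleted exons say nothing about surviving promoters.
5. Confirm extensions by strand-specific RT-PCR, since coverage alone cannot prove continuity.

If an extension reaches the neighbor, record an allele effect and leave normal function unresolved. If adequate coverage shows none, readthrough is unlikely. Its frequency is not established, so check every line.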